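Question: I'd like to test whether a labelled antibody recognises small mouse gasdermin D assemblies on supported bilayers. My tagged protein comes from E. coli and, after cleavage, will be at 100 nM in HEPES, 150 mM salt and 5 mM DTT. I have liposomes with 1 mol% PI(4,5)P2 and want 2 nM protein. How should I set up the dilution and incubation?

Best answer: Notice that your protein travels with a protective additive that dwarfs it in concentration. At that imbalance, otherwise negligible chemistry can derail self-assembly. Collagen offers an example: iodixanol, added purely to improve imaging, stops it from forming fibrils.

For you the suspect is DTT, which could leave too few targets to judge the antibody. At 1 mM, it can suppress stable membrane binding of nanomolar gasdermin D, as can TCEP and 2-mercaptoethanol.

Dilute into neutral HEPES saline without reductant. Your fiftyfold dilution still leaves 100 µM DTT, which isn't known to be harmless, so exchange the buffer first. Incubate with liposomes for an hour, then form the bilayer. Other labs get varying results, so check a sample with 1 mM DTT added back, comparing spots per area before size or antibody overlap. If unprotected cysteines bother you, test their state by blocking free thiols and running capture with and without hydroxylamine. Even protein from E. coli can be S-acylated already.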